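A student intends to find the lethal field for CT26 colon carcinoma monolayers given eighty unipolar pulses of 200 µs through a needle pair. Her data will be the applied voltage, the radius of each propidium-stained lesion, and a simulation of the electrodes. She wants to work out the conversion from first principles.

Field scales with voltage, so threshold equals V × e(r), where e(r) is the simulated field per volt at border radius r. Lethal 200 µs trains make a thin cathode bubble, which e omits. Meanwhile, r peaks at 2–4 hours and afterward stays put or falls. Since e increases toward the needle, any overnight shrinkage raises the estimate. Laboratories disagree on these effects, so she should look for bubbles and stain extra wells at 24 hours for comparison. Her default should be a 1.2-mm cathode, modeled as such, with staining at 2–4 hours.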